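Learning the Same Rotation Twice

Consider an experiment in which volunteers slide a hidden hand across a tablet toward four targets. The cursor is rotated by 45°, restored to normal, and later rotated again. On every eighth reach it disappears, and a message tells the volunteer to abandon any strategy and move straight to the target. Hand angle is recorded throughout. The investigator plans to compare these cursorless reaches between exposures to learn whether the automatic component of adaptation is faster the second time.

Each cursorless probe records implicit adaptation plus whatever aiming the volunteer failed to switch off. If a fraction λ of the strategy persists, the difference between exposures is

Δprobe ≈ Δimplicit + λ × Δaim.

Strategies are recalled quickly, so Δaim is large early in relearning. An extra 20° of aiming with 15% leakage would add 3°, enough to suggest savings when adaptation is unchanged or reduced. Identical schedules do not cancel this. Leakage is inferred from disagreement between methods, so check any gain with a design that needs no switching.

1. Choose the measure. Either collect an aim report before every reach in both exposures and subtract it from hand angle, or clamp the cursor to a path 15° off target. With a clamp, explain that cursor direction is independent of the hand, and have volunteers ignore it and reach straight for 80–100 four-target cycles.

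2. Finish each exposure with about ten no-feedback cycles aimed at the target. Match the preceding pauses, since roughly a quarter of adaptation fades within a minute.

3. Wash out completely. After a rotation, give at least as many veridical (true-feedback) cycles as learning cycles. After a clamp, reverse it until median hand angle stays within 5° of the target for six cycles, then give at least thirty veridical cycles. Check for rebound after one-minute breaks.

4. Include a first-exposure control with matched veridical practice. Washout feedback itself suppresses later adaptation by a few degrees, so weaker relearning alone does not establish an effect of prior exposure.

5. Predefine windows, such as cycles 3–7 and the last ten, use two-sided tests, and compare whole curves by cluster permutation.

Under a clamp, confirm that reaction times are steady, aftereffects approach late learning, and volunteers deny re-aiming. Above all, distrust an early gain that accompanies greater aiming and vanishes as performance converges.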